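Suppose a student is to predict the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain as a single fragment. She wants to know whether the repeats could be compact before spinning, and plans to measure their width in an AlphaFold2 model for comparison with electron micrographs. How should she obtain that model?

The width comes from the predicted fold, which depends on the alignment, which depends on the search. ColabFold's MMseqs2 barely aligns these repeats, so its coil says nothing about compactness.

She should therefore merge Jackhmmer hits from UniRef90, small BFD and MGnify, filtering at 50% coverage and 20% identity. This gives hundreds of times more sequences and a consistent β-solenoid with pLDDT near 50.

The last step, from model to molecule, assumes that those hits carry structural information, although they may share only composition. She should measure the solenoid and test it as a hypothesis against micrographs of unspun fibroin.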